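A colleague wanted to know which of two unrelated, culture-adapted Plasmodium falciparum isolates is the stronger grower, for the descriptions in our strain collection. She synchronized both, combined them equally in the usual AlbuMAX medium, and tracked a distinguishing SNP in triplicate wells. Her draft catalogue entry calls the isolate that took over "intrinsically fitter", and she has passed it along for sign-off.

Allele frequencies shift according to how well each isolate multiplies in the medium provided, and replacing AlbuMAX with serum can reverse the winner. "Intrinsically" is therefore unsupported, however well the triplicates agree. How often reversals occur is unknown, so she should check this pair.

She should acclimate each isolate alone for two cycles in 10% human serum and in 0.5% AlbuMAX II, then run concurrent 1:1 competitions with matched erythrocytes for seven cycles. Regressing the natural log of the isolate ratio on cycle number gives slopes to compare. The catalogue should state the outcome for each supplement.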